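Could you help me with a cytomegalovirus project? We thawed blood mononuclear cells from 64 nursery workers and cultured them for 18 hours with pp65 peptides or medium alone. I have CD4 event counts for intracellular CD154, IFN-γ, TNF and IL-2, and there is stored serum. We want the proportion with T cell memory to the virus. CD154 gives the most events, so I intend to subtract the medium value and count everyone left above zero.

In thawed cells cultured overnight, CD154 can be plentiful without any antigen recognition. Subtraction leaves behind both the counting noise of that background and any non-specific activation from stimulation, so your rule could credit many uninfected workers with memory.

1. Gate CD4 cells making at least one of IFN-γ, TNF and IL-2, and use these as your readout. Tabulate cells with CD154 alone separately.
2. Give each worker's positive and total counts from both wells to MIMOSA, a Bayesian mixture model. Alternatively, use one-sided Fisher's exact tests with Benjamini–Hochberg correction.
3. Count a worker only if the false discovery rate is at most 0.01 and the pp65 frequency is at least triple the medium frequency. Some weak responses will be missed.

The warning about CD154 rests on limited tuberculosis work, and laboratories' results are mixed, so check whether it carries over to your virus. Test the sera for cytomegalovirus antibodies, then see how well each readout separates seropositive from seronegative workers. Frequent CD154 signals in seronegative workers would argue against using it to count people with memory.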